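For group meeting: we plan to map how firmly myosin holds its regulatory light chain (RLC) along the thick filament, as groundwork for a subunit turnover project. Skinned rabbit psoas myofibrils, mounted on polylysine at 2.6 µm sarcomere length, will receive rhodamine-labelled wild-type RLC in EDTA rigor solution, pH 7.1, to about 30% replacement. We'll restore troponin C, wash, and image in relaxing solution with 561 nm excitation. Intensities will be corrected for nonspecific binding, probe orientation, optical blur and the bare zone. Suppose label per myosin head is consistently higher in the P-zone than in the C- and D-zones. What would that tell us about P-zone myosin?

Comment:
We would be tempted to say that P-zone myosin holds its RLC more loosely, so let's ask what else distinguishes those heads during labelling. Probe orientation, blur, nonspecific binding and the bare zone are already corrected for. Diffusion seems an unlikely cause, because a myofibril is only about a micron across and RLC enters from the sides. Myosin-binding protein C might protect the C-zone, but that would not explain why the D-zone, which lacks it, is also low.

What the C- and D-zones do share is actin. At 2.6 µm, each Z-line sits 1.3 µm from the M-line, and rabbit psoas thin filaments are about 1.1 µm long. Their tips therefore stop roughly 0.2 µm from the centre. The P-zone runs from the bare zone edge, near 0.08 µm, out to about that same position. Since we exchange in rigor, most P-zone heads will be free while nearly all the others are bound to actin. Rigor attachment constrains the two neighbouring lever arms, where the RLCs sit, and could plausibly change their release or rebinding, though labs differ on whether exchange in rigor favours heads outside overlap. Imaging in relaxing solution won't undo this, because the labelling pattern is already set.

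We also have to remember that EDTA drives exchange by stripping the divalent cation that stabilizes RLC binding. At 30% replacement we are mostly comparing rates under that treatment, which limits what we can say about turnover in muscle. Still, EDTA reaches every zone, so it would not create this boundary by itself.

We would therefore read the result as faster exchange on heads outside overlap, with no evidence yet that P-zone myosin is intrinsically different. We are confident about the geometry, though less sure how much protection actin provides. Our one addition will be to run the same exchange at about 2.1 µm, where thin filaments cover all the heads. If the enrichment disappears, it reflected actin attachment, and if it stays in the P-zone, we have grounds for calling it a property of that region.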